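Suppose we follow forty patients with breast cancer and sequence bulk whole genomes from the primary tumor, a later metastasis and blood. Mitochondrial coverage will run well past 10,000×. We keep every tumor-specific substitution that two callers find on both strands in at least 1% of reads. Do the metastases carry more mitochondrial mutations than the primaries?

Before you subtract one count from the other, look at that 1%. Calling so low in tumor genomes can admit excess T>G substitutions despite all our depth and filters. They are suspected artifacts, though nobody has shown their origin, so either count could be inflated. Plot strand-specific spectra for calls at 1–5% and above 5%, with the control region apart. If they match, go lower and confirm key calls in an independent library. If the low calls gain T>G or lose strand bias, compare each pair using only mutations above 5%.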